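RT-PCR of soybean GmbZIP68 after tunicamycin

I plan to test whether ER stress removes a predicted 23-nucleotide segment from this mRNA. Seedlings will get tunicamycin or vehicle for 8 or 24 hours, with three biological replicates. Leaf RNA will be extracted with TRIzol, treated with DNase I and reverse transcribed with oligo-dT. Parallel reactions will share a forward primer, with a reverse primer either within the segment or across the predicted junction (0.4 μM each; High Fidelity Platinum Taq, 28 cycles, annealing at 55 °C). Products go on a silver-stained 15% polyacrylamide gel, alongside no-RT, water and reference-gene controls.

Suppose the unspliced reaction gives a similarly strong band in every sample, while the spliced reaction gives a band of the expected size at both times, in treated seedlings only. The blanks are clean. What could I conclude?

My spliced band reports that the junction primer was extended, so I first wonder whether it could prime on unspliced cDNA. Part of it matches that template, 55 °C may be permissive, and a misprimed product could be nearly the expected size. But if no splicing occurred, I would expect that artefact wherever unspliced template is plentiful. My vehicle samples contain plenty and give no band, even with silver staining.

Could tunicamycin simply raise the transcript enough to make mispriming visible? Endpoint PCR can hide differences in abundance, but going from nothing to a clear band at both times would need a substantial increase, concealed by saturation in every unspliced reaction. With similar bands at 28 cycles, that is the less likely explanation. The clean no-RT and water controls also argue against genomic DNA and contamination.

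I would conclude that tunicamycin induces removal of the predicted segment, detectable at 8 and 24 hours, as expected for ER stress splicing. The persistent unspliced band suggests that only part of the pool is processed, although I cannot quantify that fraction or establish IRE1 dependence. Sequencing a product made with flanking primers would confirm the exact junction.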